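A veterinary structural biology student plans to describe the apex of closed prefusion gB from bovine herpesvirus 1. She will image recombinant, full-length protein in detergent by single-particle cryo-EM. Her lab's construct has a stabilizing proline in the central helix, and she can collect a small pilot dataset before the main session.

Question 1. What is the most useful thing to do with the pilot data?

Subclassify the prefusion-like particles in three dimensions before altering the construct. She should compare each class with the closed and open models of wild-type HSV-1 gB. Straight, tightly packed central helices beneath a sealed apex indicate closure. A cracked apex, with a kink near the equivalent of HSV-1 residue 511, indicates the open form.

Question 2. Why would an absence of postfusion particles be insufficient?

A trimer can escape the postfusion form and still be open. In full-length, detergent-solubilized HSV-1 gB, either H516P or N511P traps an open, primed state, although the wild-type protein is mainly closed. Whether bovine herpesvirus gB responds the same way is not established, so her own particles must decide the matter.

Question 3. Which construct should go into the main session?

If the pilot is mostly closed, she should keep the existing one. If it is mostly open, she should try the proline-free version, classify it in the same way, and give it the session if closed trimers predominate.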